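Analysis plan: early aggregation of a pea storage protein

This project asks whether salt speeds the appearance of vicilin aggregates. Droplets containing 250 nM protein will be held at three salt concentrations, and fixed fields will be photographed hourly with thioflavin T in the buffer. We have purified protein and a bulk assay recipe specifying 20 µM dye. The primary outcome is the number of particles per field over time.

Counts will be analyzed only at a validated dye concentration, provisionally 1 µM. The bulk recipe could suppress the process being counted, since 10 µM can impede dilute full-length p53 assembly, although 1 µM gives visible particles with negligible interference. Whether vicilin responds similarly is uncertain. We will therefore incubate it with 0 to 10 µM dye and match all dye levels at the endpoint, so that staining cannot mask inhibition. The salt comparison will use the minimum that supports live detection while preserving the particle numbers, areas and intensities of undyed incubations.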